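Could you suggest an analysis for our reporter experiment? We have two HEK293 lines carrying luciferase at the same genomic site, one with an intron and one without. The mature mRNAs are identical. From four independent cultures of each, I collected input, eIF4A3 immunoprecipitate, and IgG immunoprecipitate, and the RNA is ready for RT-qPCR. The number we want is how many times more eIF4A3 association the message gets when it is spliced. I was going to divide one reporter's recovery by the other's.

Your division is the right analysis. An intronless denominator causes trouble when it is meant to represent no binding, because eIF4A3 and Casc3 associate weakly with intronless mRNAs as a class. Someone asking whether a transcript is bound above background needs the same amplicon in a matched control pull-down as the denominator.

You are asking how much splicing adds. Any eIF4A3 on the intronless reporter is part of the baseline you want to compare against, so it introduces no bias.

1. Use one primer pair for both lines, with a primer spanning the exon junction so that unspliced precursor is not counted. Confirm that amplification is close to 100 percent efficient.
2. Treat the RNA with DNase and include reactions without reverse transcriptase. Take particular care here, since the intronless transgene's DNA gives the same product as its cDNA and could distort your denominator.
3. Convert each pull-down to percent input with 100 × f × 2^(Cq_input − Cq_IP), taking f as the input volume over the lysate volume used in that pull-down. Always use the culture's own input. Introns often raise expression, and extra RNA would otherwise pass for extra binding.
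4. For each pair of cultures processed together, divide the spliced reporter's percent input by the intronless reporter's.
5. Take log2 of the four ratios, calculate their mean and confidence interval, and transform back. If intronless recovery is too low to quantify, use the quantification limit and state the result as a minimum.
6. Plot both recoveries with their IgG values, and label the ratio "preference for the spliced reporter."

Intronless binding is not seen in every lab or with every transcript, and your IgG samples let you check for it here. Whether that reporter lands at the IgG level or above it, your planned comparison answers the question.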